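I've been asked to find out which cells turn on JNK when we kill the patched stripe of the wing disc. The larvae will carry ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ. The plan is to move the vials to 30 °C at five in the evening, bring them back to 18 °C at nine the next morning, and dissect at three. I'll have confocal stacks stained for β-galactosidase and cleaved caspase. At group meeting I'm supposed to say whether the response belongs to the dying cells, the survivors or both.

That comes to 16 h of Hid and 6 h of recovery. On that schedule puc-lacZ rises in survivors and is strongly reduced in dying cells, so I'd end up announcing "survivors only". But with a 6 h pulse and the same recovery, it rises in both. My answer would depend on when I moved the vials, so above all I need a short pulse beside the overnight one.

I'll raise everything at 18 °C and split the larvae like this:

1. One set follows the overnight plan.
2. One gets 6 h at 30 °C and then 6 h at 18 °C. I'll get less killing, which I can accept. These times work, though they aren't known to be the best.
3. One is fixed as soon as the 6 h pulse ends. I expect active caspases and a mostly unchanged reporter, which is why I can't save time by dropping the recovery from the second set.
4. Larvae without hid go through identical shifts to give me a baseline.

I also need GFP in the cross to mark the stripe independently of the caspase stain. Then I'll score the reporter separately in caspase-positive and caspase-negative cells. The labeled survivors lie inside the stripe and were exposed to Hid themselves, so I mustn't present them as proof of a signal from dying neighbors.

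Someone will ask why the dying cells are dim after a night of Hid. Apoptosis may deplete reporter they had already made, or the cells dying that late may really have little JNK activity. That is unsettled, and I'll say so.

If the two schedules label different cells, I'll run a time course and show each pattern with its pulse and recovery times. If they label the same cells, I'll keep the overnight plan and speak only for the times I sampled. Either way, I'm setting up enough crosses for all four sets.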